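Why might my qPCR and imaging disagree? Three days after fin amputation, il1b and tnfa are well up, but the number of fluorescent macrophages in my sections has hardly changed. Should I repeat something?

They needn't disagree, and I wouldn't repeat anything yet. qPCR measures transcripts across the whole tissue, while imaging counts cells, so both can be right. These are the explanations I'd consider, likeliest first.

1. A similar number of macrophages may each be making more cytokine. Look in your existing images for rounder cells or clustering at the wound.
2. Other cells may be the source. Injured fin epithelium makes il1b, and neutrophils can contribute too.
3. The sampling may differ. Thin sections easily miss a local accumulation, so recount within a fixed distance of the cut, matching the region taken for RNA, or image whole mounts.
4. Macrophage numbers may have peaked earlier. If recruitment matters to your question, add 1 and 2 day samples.

The most informative next step is HCR in situ for il1b and tnfa, with an antibody against your reporter, in cut and uncut fins. Stronger signal inside macrophages supports the first explanation, and signal outside them supports the second. If HCR isn't available, run qPCR on sorted reporter-positive and negative cells.

I'd only redo the qPCR if the no-RT controls amplify, the melt curves are poor or the reference gene shifts with injury. Do look at the raw Ct values, because a barely detectable baseline can make a modest induction look enormous.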